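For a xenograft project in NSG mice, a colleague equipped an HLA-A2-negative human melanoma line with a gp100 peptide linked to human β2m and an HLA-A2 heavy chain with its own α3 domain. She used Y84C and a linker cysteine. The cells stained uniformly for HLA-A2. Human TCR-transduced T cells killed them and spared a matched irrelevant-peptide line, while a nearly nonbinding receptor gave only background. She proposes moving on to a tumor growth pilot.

Selective killing of this kind occurs when the tethered peptide sits in a properly folded groove and the receptor recognizes it. Her irrelevant-peptide line argues against a response to HLA-A2 alone, and the weak receptor control suggests that antigen abundance is not making poor binders look effective.

The disulfide trap would raise concern in an HLA-A2/H-2Kb trimer containing mouse β2m, where it, like Y84A, can accompany a total absence of recognition. Her molecule retains human α3 and uses human β2m. It is a standard fully human design, and her assay already shows that it functions. Restoring Y84 or adding H74L would cost time without addressing any defect.

She should proceed with the pilot. She can implant engineered and parental cells in separate groups, compare growth, and stain recovered tumor cells to confirm that HLA-A2 persists. The subsequent treatment experiment should include control T cells and irrelevant-peptide tumors. Her conclusions should concern recognition of the displayed epitope, since tethering bypasses the natural processing of gp100.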